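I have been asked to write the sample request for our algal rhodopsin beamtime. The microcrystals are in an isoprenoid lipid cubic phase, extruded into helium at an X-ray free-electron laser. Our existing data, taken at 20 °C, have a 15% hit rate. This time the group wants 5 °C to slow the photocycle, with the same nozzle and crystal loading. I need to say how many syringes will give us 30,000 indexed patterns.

My first instinct is to reuse 15%, but that assumes the nozzle sets the stream's thickness. Chilled cubic phase can stiffen, emerge wider and gather into lumps where the pulses would otherwise snap it off. Each shot then crosses more crystals, and hits could roughly double.

Once I have confirmed that our mixture stays cubic at 5 °C, I need video at both temperatures with X-rays on, because offline extrusion misses the lumping. Averaging dozens of widths gives the cold-to-warm ratio r.

Our mean number of crystals per shot is λ = −ln(1 − 0.15) = 0.16, and the cold hit fraction should be near 1 − exp(−rλ). If r were 2, that would be 28%. Overlaps would make a smaller share of those hits index, but I would still reach 30,000 sooner.

The evidence for this behavior is thin, so I will pack enough for the warm rate, run a short cold pilot, and allocate syringes from its indexed patterns per collected frame and the flow rate.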